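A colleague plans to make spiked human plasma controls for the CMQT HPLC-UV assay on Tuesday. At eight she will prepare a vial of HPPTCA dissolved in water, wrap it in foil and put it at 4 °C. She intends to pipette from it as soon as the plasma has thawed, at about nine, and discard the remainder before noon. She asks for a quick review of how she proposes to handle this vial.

The vial contains only HPPTCA and water, with no CMQT, and that makes her plan correct.

There is a stage in this assay where hurrying costs signal. Once human plasma has received CMQT and then acid, its HPPTCA peak rises for about five hours at room temperature, so an early injection reads low against finished calibrators. That gain requires the label. Nothing can become labelled in her stock, and leaving it on the bench would only give the compound time to break down. The stability of at least 48 hours belongs to the labelled derivative and gives her no extra time with this vial.

She should therefore keep the stock dark at 4 °C, use it promptly, and discard it within four hours of making it. She should add neither acid nor alkali to it, since unlabelled HPPTCA is unstable in both.

After spiking, the controls go through the normal preparation at room temperature. She combines 50 µL of spiked plasma with 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine, and allows 15 minutes for reduction. Next comes 10 µL of 0.1 M CMQT, followed five minutes later by 10 µL of 3 M perchloric acid. These tubes, along with the calibrators, are the ones that stand for five hours. She then spins them for ten minutes at 4 °C and runs the supernatants on a C18 column, with 0.1 M trichloroacetic acid at pH 1.7, an acetonitrile gradient and detection at 355 nm.

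Her stock will be about an hour old when she uses it, and it will have been cold and covered throughout. The plan is approved as written.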